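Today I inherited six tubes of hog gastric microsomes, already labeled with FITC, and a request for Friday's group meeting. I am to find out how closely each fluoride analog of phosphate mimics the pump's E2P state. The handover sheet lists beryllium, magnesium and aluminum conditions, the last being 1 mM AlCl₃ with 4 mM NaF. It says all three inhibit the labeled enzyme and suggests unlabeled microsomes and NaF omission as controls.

What catches my eye is aluminum fluoride sharing a cuvette with FITC. At that dose I should expect a big, apparently nonspecific loss of fluorescence, while the movements I care about change it by under 10%. I could easily present that drop as a new state.

Both suggested controls would reassure me wrongly. Unlabeled microsomes have no dye to quench, and without NaF the complex never forms. Inhibition only tells me the analog binds. So I will leave aluminum out and propose radiolabeled antagonist binding for it.

Here is my order of work.

1. I will stir about 7 µg/mL microsomes in potassium-free buffer with 1 mM MgCl₂, pH 7.0, at 37 °C, exciting at 495 nm and collecting at 515 nm.
2. I need genuine E2P as my yardstick, so the first sample gets 5 mM MgCl₂ and 5 mM phosphate. It should climb around 8%, reaching halfway in roughly 20 seconds.
3. A fresh sample gets 1 mM BeSO₄ and 4 mM NaF, and should climb nearly as far within seconds.
4. Another gets 5 mM MgCl₂ and 10 mM NaF. It should sink around 8% with a half-time near 70 seconds, so ten minutes covers the seven half-times I need.
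5. I will correct for dilution and drift, then compare 100 × (plateau − baseline)/baseline with the E2P value.
6. I will check that fluorescence and inhibition half-times agree within about twofold, using p-nitrophenyl phosphate because the label blocks ATP binding.
7. I will try every complete mixture on free dye and denatured labeled microsomes, watching pH because acid dims fluorescein.

Direct reaction with the dye is only a suspected explanation. A lower aluminum dose could earn its place by passing step 7 while fully inhibiting, but I won't subtract a free-dye quench, as attached dye may behave differently. On Friday I must also say that these traces cannot show whether the luminal gate is open.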